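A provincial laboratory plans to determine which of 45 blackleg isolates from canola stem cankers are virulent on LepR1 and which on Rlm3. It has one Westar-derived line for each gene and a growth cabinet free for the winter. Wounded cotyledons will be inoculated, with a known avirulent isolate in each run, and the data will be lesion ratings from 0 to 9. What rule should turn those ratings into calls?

Most people would first confirm that the control scores low and then call every mean above about 6 virulent. To see why that fails, consider how a lesion gets its score.

A virulent isolate escapes the resistance gene and produces a large lesion. An avirulent isolate triggers a response, but the strength of that response also depends on the host's background. An isolate scoring 3–4 against LepR1 in Topas sometimes scores 7 or more in a Westar-derived line. Rlm3 weakens less, to about 4–6. The mechanism is unknown, but the consequence is that a high score on a weak line must be reported as undetermined.

The weakening also varies by isolate, so one control can neither validate the line nor supply a correction. Earlier scoring does not solve it, since some avirulent isolates exceed 6 by day 10. Slow lesion growth is no guide either, because cultivars such as Jet Neuf slow virulent isolates too.

What remains is to keep the gene and change the background. Since poor inoculum could mimic resistance, a susceptible host must be included as well. The procedure follows from these requirements.

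1. Obtain homozygous single-gene Topas lines for LepR1 and Rlm3, and their susceptible parent, Topas DH16516.
2. Check each seed stock with several known avirulent isolates and a virulent one.
3. Inoculate each high scorer side by side on the original line, the matching Topas line and the parent, using eight seedlings per line with four wounds each.
4. Score every lesion at 10 and 14 days, and use day 14 for the call.
5. If the parent does not exceed 8, repeat with fresh inoculum.
6. Otherwise, decide from the Topas line carrying the gene. Call avirulence if it resists (roughly 2–5), call virulence if it is fully diseased (generally above 8), and leave intermediate scores unresolved.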